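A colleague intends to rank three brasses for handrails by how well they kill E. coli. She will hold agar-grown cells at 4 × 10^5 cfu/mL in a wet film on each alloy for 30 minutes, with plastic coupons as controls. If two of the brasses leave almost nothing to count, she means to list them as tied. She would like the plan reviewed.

On pure copper, wet films of E. coli ATCC 8739 show no detectable loss of 30-minute log reduction as the inoculum climbs from around 10^5 to 10^9 cfu/mL. Extra cells there buy extra measuring range. She could use that range, because her proposed tie would only mean that both brasses had outrun the count.

The finding isn't established for alloys, and density results vary among labs, so on brass a heavier inoculum is something to try with a check. She should prepare her usual suspension and one at 2 × 10^8 cfu/mL from the same replicate agar cultures. Moving to broth would confuse matters, as liquid-grown cells withstand copper better.

Next she should expose both suspensions in parallel on each brass, with matched plastic controls, for a single time short enough to leave countable survivors at both densities. She can then compare R = log10(plastic count / brass count). A shift beyond replicate scatter means that density matters on that alloy. Otherwise, she should rank the brasses at the higher density and one shared contact time, stating both.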